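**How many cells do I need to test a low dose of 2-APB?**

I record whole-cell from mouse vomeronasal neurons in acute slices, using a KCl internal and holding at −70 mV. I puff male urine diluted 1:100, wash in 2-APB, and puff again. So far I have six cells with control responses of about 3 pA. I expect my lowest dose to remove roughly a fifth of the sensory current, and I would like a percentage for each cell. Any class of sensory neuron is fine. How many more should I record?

**Best answer**

Change the stimulus before adding cells. A fifth of 3 pA is 0.6 pA, which is comparable to recording noise. Puff 10 nM 17β-estradiol 3,17-disulfate (E1050) onto apical neurons instead. At −70 mV, plan around 500 pA in a responder, so the same block removes about 100 pA. Responders are much rarer than with urine, at best around one in ten, but they are worth the screening. Calculate 1 − I(drug)/I(control) within each cell. The evidence for this amplitude is thin, so confirm it with your own mice and internal first.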